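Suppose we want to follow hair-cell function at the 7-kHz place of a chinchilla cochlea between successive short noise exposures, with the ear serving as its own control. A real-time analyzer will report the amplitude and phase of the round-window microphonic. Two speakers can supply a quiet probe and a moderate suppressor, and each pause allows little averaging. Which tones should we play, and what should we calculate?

The short pauses make signal size decisive, and the obvious choice of two tones near 7 kHz gives signal away. The settings follow from what the electrode records.

1. A distant electrode sums currents as vectors. Write the probe-frequency response as A = Σ c(x), where c(x) is the contribution from place x as seen at the electrode, including its phase. This total does not isolate any one place.

2. With the suppressor on, the response at the same frequency becomes B = Σ c′(x).

3. Subtract to obtain the residual, R = A − B = Σ [c(x) − c′(x)]. Every unchanged contribution drops out. In practice, convert each amplitude and phase into real and imaginary parts before subtracting.

4. What remains reflects function near the suppressor's place. The suppressor must therefore be at 7 kHz.

5. The algebra does not tell us the best spacing, which is known from measurement. With a 4-kHz probe, a nearby suppressor leaves R about 18 dB below A, whereas one at 2.1 times the probe frequency leaves it about 8 dB below. Cancellation around the probe's peak is a likely reason, and electrode distance may also matter. Whatever the cause, the wider spacing improves signal-to-noise ratio for mid-frequency probes. Our probe is thus 7/2.1, or 3.33 kHz.

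6. Play the probe at 30 dB SPL and the suppressor at 55 dB SPL from separate speakers. Repeat both conditions to get R₁ and R₂. Their shared signal disappears on subtraction, so N = |R₁ − R₂|/2 estimates the noise in their mean, R. Require 20 log₁₀(|R|/N) to exceed 6 dB at baseline.

7. After each exposure, calculate 20 log₁₀(|R after|/|R baseline|). The spacing gives more room above noise, but does not enlarge the drop caused by damage.

If the baseline passes with averaging that fits one pause, proceed, and assign the time course to the 7-kHz place.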